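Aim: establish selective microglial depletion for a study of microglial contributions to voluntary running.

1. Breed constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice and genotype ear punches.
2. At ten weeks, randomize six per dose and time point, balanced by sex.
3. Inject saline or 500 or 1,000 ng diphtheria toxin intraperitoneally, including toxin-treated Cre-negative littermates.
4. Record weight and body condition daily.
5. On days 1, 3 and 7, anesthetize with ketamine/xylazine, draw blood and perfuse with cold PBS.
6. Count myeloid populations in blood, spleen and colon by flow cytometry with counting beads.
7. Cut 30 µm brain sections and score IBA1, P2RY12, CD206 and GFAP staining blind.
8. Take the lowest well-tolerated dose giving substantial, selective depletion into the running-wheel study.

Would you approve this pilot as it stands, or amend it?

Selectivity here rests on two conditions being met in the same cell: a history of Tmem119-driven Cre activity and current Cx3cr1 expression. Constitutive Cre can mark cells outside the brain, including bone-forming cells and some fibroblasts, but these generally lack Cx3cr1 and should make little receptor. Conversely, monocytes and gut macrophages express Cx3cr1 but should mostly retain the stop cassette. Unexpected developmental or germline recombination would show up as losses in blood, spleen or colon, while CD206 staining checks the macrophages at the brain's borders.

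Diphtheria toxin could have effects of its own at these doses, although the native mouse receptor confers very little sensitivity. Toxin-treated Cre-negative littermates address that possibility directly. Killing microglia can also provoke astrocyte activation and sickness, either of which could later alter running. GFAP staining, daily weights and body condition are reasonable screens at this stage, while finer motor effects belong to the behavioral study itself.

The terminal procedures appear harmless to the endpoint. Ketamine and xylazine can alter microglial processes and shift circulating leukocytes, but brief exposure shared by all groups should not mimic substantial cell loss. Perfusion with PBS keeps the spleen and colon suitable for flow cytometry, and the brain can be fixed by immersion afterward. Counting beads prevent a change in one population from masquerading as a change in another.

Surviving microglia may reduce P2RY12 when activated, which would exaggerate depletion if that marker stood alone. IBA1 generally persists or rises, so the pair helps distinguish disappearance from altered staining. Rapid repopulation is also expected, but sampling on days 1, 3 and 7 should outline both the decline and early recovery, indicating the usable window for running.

Could an unsampled organ hold cells expressing both drivers, though? Principles alone cannot say, but limited experimental evidence in these mice indicates that lung interstitial macrophages do, and that about 50 ng removes them. Both planned doses would probably deplete them unnoticed, potentially confounding running.

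The pilot needs two amendments. First, add a 50 ng arm. Second, harvest lung alongside brain on days 1, 3 and 7, with day 1 essential because recovery starts around day 3. Among live CD45-positive cells, set aside F4/80-positive, CD11c-high alveolar macrophages. Then gate low-side-scatter cells positive for CD11b and F4/80, and count the CD64-positive interstitial macrophages against beads. If 50 ng depletes these while sparing microglia, carry that arm into the running study as a lung-only comparison.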